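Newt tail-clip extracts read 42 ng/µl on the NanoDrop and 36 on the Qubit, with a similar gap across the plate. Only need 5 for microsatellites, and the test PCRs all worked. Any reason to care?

No, your extracts are fine. NanoDrop usually reads somewhat higher because it counts RNA and free nucleotides along with DNA, whereas the Qubit assay is selective for double-stranded DNA. A consistent gap of this size is normal, and the successful PCRs are the test that matters.

Use the Qubit values for dilutions. At 36 ng/µl, 10 µl of extract plus 62 µl of water or low-EDTA TE gives 5 ng/µl. Make a working plate, freeze the stocks to spare them repeated thawing, and go ahead with genotyping.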